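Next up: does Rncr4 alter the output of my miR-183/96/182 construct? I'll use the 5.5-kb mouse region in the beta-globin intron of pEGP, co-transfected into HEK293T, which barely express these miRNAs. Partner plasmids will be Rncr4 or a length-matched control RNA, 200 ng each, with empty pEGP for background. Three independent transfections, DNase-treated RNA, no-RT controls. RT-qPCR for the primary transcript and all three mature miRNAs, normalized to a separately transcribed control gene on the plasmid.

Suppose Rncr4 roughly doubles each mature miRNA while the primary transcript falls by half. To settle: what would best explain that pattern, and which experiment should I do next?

Drosha and DGCR8 cut the three hairpins out of the primary transcript, and Dicer then releases the mature miRNAs. More transcription should raise both primary and mature RNA, while better Dicer activity or miRNA stability should leave the primary transcript unchanged. Faster cropping consumes the primary transcript while raising its products.

Could the beta-globin intron create this pattern through splicing? Both arms carry the same intron, and Drosha routinely crops intronic hairpins without waiting for splicing. Faster intron removal and decay could lower the primary signal, but would not itself double the mature miRNAs. The intron is therefore an unlikely source of the reciprocal change.

The best explanation is that Rncr4 promotes processing of pri-miR-183/96/182, most likely at the Drosha step.

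Next, I'll incubate equal amounts of labelled primary transcript with extracts from Rncr4 and control cells and follow cleavage over time, with DGCR8-depleted extract as the negative control. Faster appearance of the roughly 60–70-nucleotide precursors in Rncr4 extracts would place the effect at cropping.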